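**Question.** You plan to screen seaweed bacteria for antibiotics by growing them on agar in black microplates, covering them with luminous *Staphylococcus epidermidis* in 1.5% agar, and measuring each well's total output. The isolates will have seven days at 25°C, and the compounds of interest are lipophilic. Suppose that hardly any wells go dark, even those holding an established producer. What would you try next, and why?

**Model answer.** The target cells are embedded in a material that the active substance has to penetrate. Wherever penetration is incomplete, a weak response may say more about the route than about what is present. In tadpole tails, for example, the rod-like notochord stains readily for RNA when freshly cut, but poorly once healing seals out the reagents, even though the RNA is there.

Here the obstacle may be the overlay. With *S. aureus*, cells at the edge of an agar layer can stay alight while those over a producer die, probably because hydrophobic antibiotics diffuse poorly. A summed reading then scores the producer as inactive. For this reporter that is only a suspicion, so I would photograph the control wells, looking for dark centres with bright margins.

Then I would repeat the screen with the reporter in broth, using 100 µL at 5 × 10⁵ CFU/mL and reading at 24 and 48 hours. If agar is responsible, the established producer should now go dark while known nonproducers stay lit. I would not rescue the overlay by accepting partial dimming, which mere competitors can cause. A hit must read no higher than the reporter-free blank mean plus four standard deviations.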